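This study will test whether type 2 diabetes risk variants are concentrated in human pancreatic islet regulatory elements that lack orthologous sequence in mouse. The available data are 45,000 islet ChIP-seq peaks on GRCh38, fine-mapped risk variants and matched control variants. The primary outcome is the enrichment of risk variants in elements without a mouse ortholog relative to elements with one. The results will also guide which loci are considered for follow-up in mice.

Elements will be classified from two alignment sources before any variants are counted. Pairwise chains miss some orthologous regions at any liftOver threshold, so relying on them alone would enlarge the group under test and wrongly exclude loci from mouse work.

All peaks will be mapped by liftOver (minMatch 0.1) and queried against the independently constructed Ensembl EPO alignment of mammals, using matched assemblies. EPO placement will require at least one peak base aligned to a mouse base. A peak will be designated non-alignable only when both procedures fail. The odds ratio for risk versus control variants will then be calculated between these peaks and all others.

Because the gain from a second source is not well characterised, we will report the numbers placed by both, by each alone and by neither, regardless of how similar the mapping rates are. Quality control will cover agreement of shared placements, flanking gene order at sampled rescued peaks, and reanalysis with a stricter aligned-base requirement. If EPO cannot be used, failures will be described as "not mapped by liftOver", and their share as a probable overestimate of non-alignable sequence.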